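"The bacteria grow just as well without our iron carrier, so it is useless." That reading overlooks the casamino acids in the broth. This protein digest can deliver iron itself, through an unidentified compound, so the controls already enjoy the benefit being tested.

Likewise, a binding protein may gain no heat stability from its true ligand, probably because it was purified with ligand on board. Stripping it and retesting comes before trying new compounds. Both tests seem to offer something the sample already has.

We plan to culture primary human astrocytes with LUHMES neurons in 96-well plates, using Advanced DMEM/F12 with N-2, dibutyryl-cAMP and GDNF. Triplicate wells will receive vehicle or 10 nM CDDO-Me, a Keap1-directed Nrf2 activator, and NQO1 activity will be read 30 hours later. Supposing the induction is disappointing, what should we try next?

This plan also tests an addition against a rich background, and a background that does the same job conceals the addition's worth.

| Part | Bacteria | Protein | Co-culture |
|---|---|---|---|
| Addition | Iron carrier | Ligand | CDDO-Me |
| Prior input | Digest | Probably host ligand | Medium |
| False verdict | No benefit | No binding | No activation |

The match is one of pattern, since how the medium acts is unknown. Because it bathes the cells throughout, it calls for replacement, as with the broth, rather than a one-time stripping.

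Remember that Advanced DMEM/F12-based medium can push astrocytic Nrf2 to an apparent ceiling, so expect about 1-fold over vehicle. The rise needs no neurons, cAMP or GDNF, so omitting those will not cure it, and extra wells cannot restore a response. Try another base, starting with Neurobasal/B-27. Compare it with the original and maintenance media on astrocytes alone, giving vehicle or 10 nM CDDO-Me for 30 hours. Look for a maintenance-like baseline with induction preserved. Support for Neurobasal/B-27 is limited to astrocytes alone, so finish by verifying differentiation and induction with the neurons present.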